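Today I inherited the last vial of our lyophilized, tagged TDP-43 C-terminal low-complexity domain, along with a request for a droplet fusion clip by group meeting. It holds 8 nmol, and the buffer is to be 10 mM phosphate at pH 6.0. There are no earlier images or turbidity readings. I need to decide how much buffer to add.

I am tempted to add 40 μL for 200 μM, but this sticky domain can get trapped as tiny, nonfusing droplets when concentrated. It might even look clear, fooling me into thinking I had barely reached saturation. Fusion is likelier within a narrow, modest range, so I will add 200 μL for 40 μM and confirm the pH. That target is only loosely established, so I will check that touching droplets actually merge. If I see stuck specks, I will dilute a portion and allow several minutes for growth.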